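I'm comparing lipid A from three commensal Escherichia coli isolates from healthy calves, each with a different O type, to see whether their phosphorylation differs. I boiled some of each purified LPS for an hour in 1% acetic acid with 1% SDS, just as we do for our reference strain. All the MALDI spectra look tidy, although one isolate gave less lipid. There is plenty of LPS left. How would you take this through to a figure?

Ordinarily you would overlay the spectra, but that assumes identical boiling gave identical release. Your low-yield isolate may have resisted cleavage, and MALDI would show only the fraction that came free. How commonly this happens is unknown, so check all three.

Treat small portions beside your reference. On a silver-stained SDS-PAGE gel, compare equal loads before and after treatment, including a 1:10 dilution of starting material. A residual ladder weaker than the dilution means about 90% or more has cleaved.

For a persistent ladder, try 2% each of acid and SDS, then 4% if needed, sampling hourly over four hours at 100°C. Give each isolate the least treatment that removes its ladder. Verify any escalated result on an independent preparation using 1 M acetic acid at 100°C for 1.5 to 4 hours.

Acid itself can strip phosphate (80 Da), aminoarabinose (131 Da) and acyl chains, so expose your reference to both the original and stronger conditions before claiming a phosphorylation difference. List each isolate's conditions in the legend.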